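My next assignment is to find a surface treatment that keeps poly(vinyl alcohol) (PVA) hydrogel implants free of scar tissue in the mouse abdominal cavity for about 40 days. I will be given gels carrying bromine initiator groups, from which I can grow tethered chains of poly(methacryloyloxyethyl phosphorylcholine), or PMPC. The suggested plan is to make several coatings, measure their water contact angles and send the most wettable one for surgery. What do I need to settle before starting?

First I have to change how the winner is chosen. On PVA at this site in mice, a micrometre-thick PMPC brush wets perfectly and produces capsules several times thicker than bare gel does. A nanometre brush barely shifts wetting but prevents encapsulation at 40 days. The suggested ranking would send my worst implant to surgery.

So I need short chains, which I get by adding free initiator to the solution.

1. I will immerse the gels in water containing 500 mM monomer, 50 mM 2-hydroxyethyl 2-bromoisobutyrate as free initiator, 50 mM CuBr₂/tris(2-pyridylmethyl)amine (1:4) and 10 mM NaBr. Ten monomers per free initiator gives nominally ten repeat units. That length works, though it may not be the best one.
2. I will bubble with argon for at least 30 minutes, irradiate at 365 nm for 20 hours and wash thoroughly.
3. I will confirm grafting by surface phosphorus, because a droplet cannot tell me whether a brush this short is there.
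4. I will compare bare, short-brush and thick-brush gels by optical profilometry, all hydrated, with the same lens and scan area. A thick brush severalfold rougher than bare gel means the short one gets tested first. A smooth thick brush stays in as a second candidate. If the short brush is itself much rougher than bare gel, more free initiator is the first thing I will try.
5. I will implant the candidates alongside bare and initiator-only gels for about 40 days, then record how often capsules form and how thick they are.

The scans cannot replace that last step. Roughness has no validated pass mark, and bare PVA is nearly as smooth as the short brush yet usually becomes encapsulated.

I will start with the short-brush batch and keep only a coating that scars less than bare gel.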